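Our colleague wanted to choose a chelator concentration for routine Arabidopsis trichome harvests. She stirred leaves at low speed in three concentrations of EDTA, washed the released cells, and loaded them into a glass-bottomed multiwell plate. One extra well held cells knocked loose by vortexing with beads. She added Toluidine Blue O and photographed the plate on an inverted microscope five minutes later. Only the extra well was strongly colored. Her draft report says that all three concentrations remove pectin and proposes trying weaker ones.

**Review**

The plate was read too early to support that conclusion. Stirred Arabidopsis trichomes are usually clear or faint after five minutes even when pectin is present, and they should be given about an hour. Vortexed cells take up color quickly, most likely through damage to their walls, although that explanation remains unconfirmed. The extra well shows that the reagent works, but it cannot rank the preparations by pectin content. Using a plate does nothing to remove this difference.

She should repeat the staining as follows.

1. Wash each harvest into phosphate-buffered saline. Using a cut pipette tip, dispense 20 µL per well, with separate wells for each time point. Keep the vortexed control.
2. Add 20 µL of 0.02% (w/v) aqueous dye to reach 0.01%, a conventional starting concentration.
3. Cover the plate against light and evaporation. Read wells at 5, 30, 60 and 120 minutes, rinsing briefly if free dye obscures the cells and viewing them in buffer under bright field.
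4. Count pinkish purple cells as positive for acidic polysaccharides, and keep separate totals for faint and clear ones.
5. Find a time by which the positive share has stopped increasing at all three concentrations, and apply it to the whole comparison. She should budget at least an hour. The support for that figure is qualitative, which is why her own series matters.
6. Treat a parallel aliquot of each harvest with Ruthenium Red. A red aliquot beside a pale toluidine well means that pectin remains and the toluidine conditions need further work.

The longer incubation is the change most likely to alter her report. Depletion becomes a reasonable suspicion only where extended staining and Ruthenium Red are both weak, and it would still require chemical confirmation. Equally, good color cannot establish that a given EDTA concentration preserves all of the pectin.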